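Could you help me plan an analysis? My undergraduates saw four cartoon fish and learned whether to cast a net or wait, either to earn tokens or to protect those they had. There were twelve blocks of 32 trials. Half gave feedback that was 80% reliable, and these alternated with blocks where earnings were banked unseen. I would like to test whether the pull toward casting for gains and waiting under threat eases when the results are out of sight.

I would bet on the opposite direction. Without feedback, people tend to hold back mostly on threat cues, so that pull, the Pavlovian bias, can measure some 40% larger while they get slightly more trials right. The figure is not well established, so test it as follows.

Start by plotting each fish's accuracy by block. For every student and block, add the gain-minus-threat accuracy difference for casting fish to the threat-minus-gain difference for waiting fish. That sum is your bias.

Next, run a mixed model of accuracy on action, valence, block type, centered block number and all interactions. Assign +0.5 to wait, threat and unseen, and −0.5 otherwise. Look for a positive action × valence × block type effect, letting it vary by student if the fit allows. Compare unseen blocks with their neighbors too, in case learning is nonlinear.

Finally, return to your four curves. If casting for gains remains almost perfect, general caution could explain the increase as well as diminished perceived control could. Manipulating control in a follow-up would help distinguish them.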